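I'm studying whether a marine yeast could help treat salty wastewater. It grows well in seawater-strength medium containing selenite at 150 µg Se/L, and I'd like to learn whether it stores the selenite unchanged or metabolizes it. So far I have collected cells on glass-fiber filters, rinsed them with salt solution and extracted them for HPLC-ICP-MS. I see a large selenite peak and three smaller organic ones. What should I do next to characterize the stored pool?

First find out how much of that peak washes off. Salt solution can leave selenite attached to cells, and glass-fiber harvesting can raise the carryover several-fold. Either would look like storage.

Switch to pelleting the yeast, starting with 20 minutes at 5,700 × g and 4 °C. Resuspend in chilled 0.6 M NaCl with 2.4 mM NaHCO₃ and 25 mM sodium phosphate (pH 7.5, without calcium or magnesium), then spin cold for 10 minutes at 3,800 × g. Use fresh solution for each of three rounds, and snap-freeze in liquid nitrogen. The phosphate probably displaces selenite from surface sites.

This recipe comes from limited work on marine algae, so test it on your yeast. Give portions of one culture one, two or three rounds, with or without phosphate, and compare their extracts per cell. Rinse liquid can look clean while cells remain coated. Look for selenite reaching a floor as your three organic peaks persist. If those shrink, revisit salinity and spin force. Describe any surviving peak as putative, wash-resistant selenite, since its location remains unproven.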